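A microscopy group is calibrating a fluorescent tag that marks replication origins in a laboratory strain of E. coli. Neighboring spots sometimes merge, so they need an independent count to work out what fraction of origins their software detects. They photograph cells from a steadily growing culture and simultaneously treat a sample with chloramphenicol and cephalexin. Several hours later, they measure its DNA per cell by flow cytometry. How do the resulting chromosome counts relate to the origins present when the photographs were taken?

Begin with a cell containing n origins. If it neither initiates nor divides, and all its forks finish, it ends with n chromosomes. If f(n) is the fraction of such cells, the desired mean is

O = Σ n·f(n).

Now let a fraction p(n) of each class fire once more after drug addition. These cells finish with 2n chromosomes, so the measured mean becomes

M = Σ f(n)·[n·(1 − p(n)) + 2n·p(n)] = O + Σ n·f(n)·p(n).

The added term cannot be negative, so M is an upper bound on O. Further incubation cannot shrink it. Moreover, doubling a power of two gives another power of two, so sharp peaks cannot reveal it.

The drug determines how large p(n) is. Chloramphenicol shuts down translation almost immediately but allows initiation to continue longer than rifampicin does, possibly because ongoing transcription helps origins fire. Its count can be higher by something like a quarter, which would make even perfect software seem to miss a fifth of the origins.

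The procedure follows from making p(n) small and meeting the other assumptions.

1. At the time of imaging, add rifampicin (300 µg/ml) to stop initiation and cephalexin (36 µg/ml) to stop division.
2. Allow about four hours for forks to finish, confirming that the stained-DNA histogram has stopped changing.
3. Require discrete peaks and, if doubtful, a qPCR origin-to-terminus ratio close to one. Neither tests p(n).
4. Estimate O as Σ n·f(n) from these peaks, and divide mean spots per cell by it.

Because results differ among laboratories, measure the bias locally. Treat part of the same culture with chloramphenicol (200 µg/ml) and cephalexin, and calculate the excess as M(chloramphenicol)/M(rifampicin) − 1.

Rifampicin is not known to make p(n) exactly zero. With hyperactive or heavily overproduced DnaA it may fail outright, and those histograms cannot calibrate the tag.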